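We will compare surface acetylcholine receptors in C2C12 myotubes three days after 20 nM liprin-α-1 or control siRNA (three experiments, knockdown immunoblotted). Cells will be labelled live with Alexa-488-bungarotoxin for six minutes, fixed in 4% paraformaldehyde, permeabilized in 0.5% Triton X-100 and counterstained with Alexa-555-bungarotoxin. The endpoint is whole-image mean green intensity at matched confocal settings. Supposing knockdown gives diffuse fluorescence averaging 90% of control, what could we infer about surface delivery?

Bungarotoxin does not cross intact membranes, and six minutes allows little endocytosis, so specific green signal represents receptors that were on the surface before fixation. If a conclusion of preserved delivery proved wrong despite a good immunoblot, one unseen cause could be autofluorescence, which is diffuse and enters the whole-image mean. It would, however, have to supply 90% of the control reading to conceal complete receptor loss, or 80% to conceal a halving. Even if background supplied half, specific signal would still be 80% of control. C2C12 myotubes carry plentiful receptors, including unclustered ones, Alexa-488 is bright, and paraformaldehyde-fixed monolayers usually autofluoresce modestly. Such overwhelming background is unlikely, and a well pre-blocked with unlabelled bungarotoxin would give the value to subtract.

Another route to error would be treating abundance as a rate. Slower insertion could be hidden by slower removal, but a large defect would require nearly matching compensation, and dispersing receptors would not be expected to stabilise them. The red counterstain cannot settle this, since it labels both internal receptors and surface sites left free by the short pulse.

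With comparable myotube coverage, the reasonable inference is that receptors still reach the surface in near-normal amounts after liprin-α-1 knockdown. A major delivery block is unlikely, and diffuse staining where controls show clusters points to defective clustering or cluster maintenance. The 10% shortfall does not itself establish a delivery defect. Detecting a subtle kinetic change would require blocking existing surface receptors and following the appearance of new ones.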